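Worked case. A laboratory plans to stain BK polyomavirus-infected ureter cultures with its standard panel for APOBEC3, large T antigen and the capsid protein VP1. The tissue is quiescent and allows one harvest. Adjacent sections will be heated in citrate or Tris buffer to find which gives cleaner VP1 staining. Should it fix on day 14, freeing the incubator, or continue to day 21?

Taking the earlier of two dates risks counting something slow as something missing. Microscopists face this in non-growing yeast, where a dye bound for the vacuole is still on its way after the usual wait. The APOBEC3 channel here may well suffer. That protein appears late, chiefly in virus-negative cells bordering those being expelled, so an investigation of its induction would need about day 21.

For the delay to mislead, though, the decision must rest on the delayed signal. This one rests on VP1, which can already be widespread at two weeks, and both buffers will be tried on the same block. A blank APOBEC3 channel cannot change their ranking. The laboratory should fix on day 14 and choose the buffer with the better VP1 signal over background.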